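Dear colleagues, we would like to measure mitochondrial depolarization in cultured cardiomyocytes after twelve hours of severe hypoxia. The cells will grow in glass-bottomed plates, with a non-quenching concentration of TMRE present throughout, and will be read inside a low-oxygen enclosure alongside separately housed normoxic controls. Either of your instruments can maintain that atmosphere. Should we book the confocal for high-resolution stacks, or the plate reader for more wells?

Reply: Reoxygenation during measurement is the usual worry, but your enclosure takes care of it.

What concerns me is reducing a stressed sample to one number without seeing where its light comes from. If the stress produces new objects that bind the indicator, a bulk reading adds them to the intended signal, and they can't be separated afterward.

There is a precedent in C. elegans muscle, where severe hypoxia causes mitochondrial protein aggregates that TMRE stains as bright puncta. What the dye binds is unknown, and I can only suspect that your cells do likewise. If they do, the plate reader would probably understate depolarization, and might even suggest a rise in potential. Extra wells would just make that error more convincing.

Please book the confocal, and begin by looking for puncta within mitochondria in unsaturated stacks from both conditions. If they are absent, you can skip exclusion and consider the reader for later runs.

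If they are present, keep them out of the potential estimate and count them separately. We would subtract unstained background, segment mitochondria loosely in single slices, and remove compact bright spots plus a rim one resolution width across, using the same detector settings throughout. An aggregate reporter would help distinguish these from polarized fragments, and FCCP should collapse the signal we retain. You would then compare median retained intensities, with puncta per field and excluded area reported alongside.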